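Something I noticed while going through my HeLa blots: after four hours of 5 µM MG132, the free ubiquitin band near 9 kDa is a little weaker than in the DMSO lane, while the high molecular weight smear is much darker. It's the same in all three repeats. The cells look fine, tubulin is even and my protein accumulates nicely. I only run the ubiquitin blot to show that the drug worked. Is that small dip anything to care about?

No, that dip is expected. The proteasome normally recycles ubiquitin as it degrades substrates, so blocking it traps ubiquitin in conjugates and draws down the free pool. A darker smear with a slightly weaker monomer band is just what working MG132 looks like.

With three consistent repeats, even tubulin, healthy cells and your protein accumulating, there is nothing to change. Use the smear as your evidence that the drug worked and carry on with 5 µM for four hours.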